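Ten donor bacteria for every recipient sounds like a generous way to deliver a gene-editing plasmid. But standard plasmids lack the natural gene that tells other donors to stop mating. Recipients can die from the repeated contacts, leaving fewer edited cells than a smaller crowd would.

Implant makers face their own excess. They grow water-loving chains on soft materials to discourage scar tissue. Very short chains can succeed where long ones aggravate scarring, probably by roughening the surface. In both trades, a helpful treatment turns harmful as it intensifies.

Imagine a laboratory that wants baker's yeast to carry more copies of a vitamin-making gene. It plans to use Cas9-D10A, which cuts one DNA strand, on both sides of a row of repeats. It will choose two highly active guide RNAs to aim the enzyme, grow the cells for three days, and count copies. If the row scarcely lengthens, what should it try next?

Both controls are already set high, and where there is an optimum, turning them higher can deepen the failure. The cuts, or nicks, are this laboratory's donors and polymer chains. Seeking more of them could cost it the very copies that it wants.

Unlike the bacterial case, this one has no established mechanism, though simultaneous breaks may frustrate repair. What is known, from rather few guide pairs, is that two strong nicks can disappoint or fail, while unequal nicks can reinforce each other. The laboratory should measure each guide alone in its final DNA arrangement, because location affects strength. It should then keep one strong guide and give it a partner a third to half as effective, also try one that barely works alone, and select the pair adding most copies per generation.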